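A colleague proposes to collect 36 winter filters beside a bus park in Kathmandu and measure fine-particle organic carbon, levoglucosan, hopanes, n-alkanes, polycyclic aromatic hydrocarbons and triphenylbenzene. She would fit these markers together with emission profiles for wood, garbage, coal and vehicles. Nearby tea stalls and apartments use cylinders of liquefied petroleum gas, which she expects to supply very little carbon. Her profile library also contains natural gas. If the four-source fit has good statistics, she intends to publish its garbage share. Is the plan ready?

The plan needs a gas profile and a paired run. Her calculation is a chemical mass balance, which divides carbon among sources by fitting their profiles to shared markers. In such models of Kathmandu Valley winter air, gas receives only a percent or two of organic carbon, yet omitting it raises the garbage estimate by roughly half. Coal rises too, unassigned carbon shrinks, and the fit statistics barely move. This happens even with the garbage tracer triphenylbenzene in the fit, so neither that tracer nor her acceptance test would protect her.

I would ask her to take these steps.

1. Choose sources from the fuels burned nearby, and include gas in the base run. The natural gas profile is a workable substitute for cylinder gas, although the match is unverified.

2. Run the same 36 filters without gas. Hold the markers, measurement uncertainties, other profiles and settings fixed, so that any difference comes from this one choice.

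3. Tabulate every source's contribution and uncertainty from both runs, along with unassigned carbon. For each source, subtract the result with gas from the result without it.

4. Compare each difference with the model's uncertainty for that source. If it lies within the uncertainty, the choice matters little. If it is larger, report both estimates. Which is more accurate remains unsettled, and a smaller unassigned remainder does not decide it.

5. Return to the base run, swap the garbage and biomass profiles one at a time, and report the range. At urban and suburban valley sites, a more smoldering garbage profile raises garbage about as much as omitting gas does, and other biomass profiles can change biomass severalfold. These swaps measure sensitivity without identifying the right profile.

My recommendation is to approve the sampling as proposed and make the five-source model her base run, with these comparisons completed before she publishes a garbage share.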